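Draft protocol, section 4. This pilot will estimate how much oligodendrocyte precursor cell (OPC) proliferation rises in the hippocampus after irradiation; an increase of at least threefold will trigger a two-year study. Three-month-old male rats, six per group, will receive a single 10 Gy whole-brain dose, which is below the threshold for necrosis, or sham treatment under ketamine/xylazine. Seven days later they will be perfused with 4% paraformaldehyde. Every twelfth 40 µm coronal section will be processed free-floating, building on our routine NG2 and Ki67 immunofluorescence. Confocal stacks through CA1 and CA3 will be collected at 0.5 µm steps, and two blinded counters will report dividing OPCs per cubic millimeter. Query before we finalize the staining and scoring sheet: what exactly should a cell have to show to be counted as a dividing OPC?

The natural rule is a Ki67-positive nucleus inside an NG2-positive cell, so let's see where that could mislead us. We might assign a neighbor's nucleus to an overlying NG2 process, but 0.5 µm stacks let us resolve that. Sections 480 µm apart won't count the same cell twice, and blinding protects us from expectation. Ki67 marks cycling rather than completed division, which is acceptable for a pilot if we describe it that way.

That leaves whether NG2 identifies the same cells in both groups. Pericytes express it, and activated microglia and macrophages can express it after injury. Staying below the necrosis threshold doesn't exclude inflammation or a vascular response at 10 Gy, so these cells could add double positives mainly in our irradiated rats. With a modest sham count, that might carry us past threefold, and both counters could agree perfectly while counting the wrong cells.

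Could shape rescue us? Not reliably, because reactive OPCs can shorten and thicken their processes, and real OPCs can lie against vessels. Excluding Iba1-positive cells would still leave pericytes. A positive lineage marker handles both for the price of one antibody. Olig2 can appear in reactive astrocytes, so Sox10 is the cleaner choice, with NG2 separating precursors from mature oligodendrocytes.

We'll therefore count a cell only when Ki67 and Sox10 occupy the same DAPI-stained nucleus, with NG2 outlining that cell's body and proximal processes through consecutive optical planes. On the sheet, we'll also tally NG2 and Ki67 double positives that lack Sox10, so the same stacks show how much the simpler rule would have changed the ratio. We don't know that it would inflate the result, but I'm confident that only the Sox10-confirmed count should trigger two years of work.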